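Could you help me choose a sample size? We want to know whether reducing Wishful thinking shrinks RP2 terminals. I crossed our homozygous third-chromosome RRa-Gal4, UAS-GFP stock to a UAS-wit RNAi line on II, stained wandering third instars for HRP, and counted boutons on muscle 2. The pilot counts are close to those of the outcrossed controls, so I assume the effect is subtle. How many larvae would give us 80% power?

Repeat the pilot before calculating anything, because your RNAi may barely have reached RP2. Your larvae carry one copy of the driver-GFP chromosome, D. In third instars, one copy labels essentially only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10. More larvae cannot compensate for missing the neuron.

1. Use double balancers to build RNAi/RNAi; D/D.
2. Cross it to D/D and dissect RNAi/+; D/D offspring. Controls must also be D/D.
3. Stain for GFP and HRP at your working temperature, and record how often muscle 2 has a labeled terminal. This matters because the dosage evidence is qualitative and labs report mixed results.
4. Confirm knockdown in RP2, then count only boutons traceable to it, since HRP also stains other inputs.

Average the counts within each larva and find the standard deviation between larvae, s. For 80% power at a two-sided 5% level, you need roughly 16s²/d² larvae per group, where d is the smallest bouton difference you care about.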